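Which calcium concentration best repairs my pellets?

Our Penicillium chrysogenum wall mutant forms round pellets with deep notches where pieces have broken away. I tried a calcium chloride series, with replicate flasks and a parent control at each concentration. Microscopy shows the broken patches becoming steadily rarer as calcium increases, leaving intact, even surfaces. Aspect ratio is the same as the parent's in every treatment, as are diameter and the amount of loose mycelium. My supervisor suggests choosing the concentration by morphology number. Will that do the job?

**Best answer:** Morphology number depends essentially on solidity divided by aspect ratio, so it stalls if both shrink in proportion. That can happen when elongated pellets round out while sprouting uneven clumps of healthy hyphae. Your aspect ratio is constant, and your microscopy ties the notches to breakage, so a rising score reflects repair.

Follow your supervisor's suggestion. Get one mean score per flask, estimate each treatment's distance from its own parent control with an interval, and choose the closest. Where neighbouring concentrations cannot be distinguished, report them as joint best.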